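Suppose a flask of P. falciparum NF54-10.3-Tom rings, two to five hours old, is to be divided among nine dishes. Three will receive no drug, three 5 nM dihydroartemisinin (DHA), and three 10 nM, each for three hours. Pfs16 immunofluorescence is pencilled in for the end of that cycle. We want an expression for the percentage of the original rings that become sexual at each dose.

The important detail is that drug exposure and staining fall in one cycle, beginning with very young rings. Under these conditions the Pfs16-positive fraction increases while reporter and Giemsa counts change little.

Write the stained fraction as (C + X) / N. Here C is the number of stained converts, X is any other stained parasites, and N is all parasites still countable. Reading an increase as conversion assumes that DHA neither adds to X nor selectively removes asexual parasites from N. Either might happen, and the cause of the disagreement is unresolved. One fraction cannot separate these terms.

We therefore want a numerator based on development and a denominator taken before multiplication. Let P be parasites per red cell on day 1, c the fraction converting, and s the fraction of converts that survive and become recognisable. With no new generation, gametocytes per red cell on day 4 are

G = P × c × s.

It follows that 100 × G / P gives percentage conversion when s is near one. That is the assumed step. Artemisinins can kill immature gametocytes, and this estimate is workable without being proven more accurate. However, an early reporter also shows no clear increase, which argues against later death explaining the gap.

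The expression dictates the procedure.

1. Pulse on day 0 and wash all nine dishes.
2. Maintain 50 mM N-acetylglucosamine from day 1, so that later generations cannot contribute to G.
3. Measure P in each dish on day 1, before schizont rupture.
4. Measure G on day-4 Giemsa smears.
5. Calculate 100 × G / P and compare each dose with the controls. Give G too, since a fall in P raises the quotient.

Use this quotient as the conversion estimate for each dose, and treat a rise confined to Pfs16 as greater marker positivity that leaves conversion unconfirmed.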